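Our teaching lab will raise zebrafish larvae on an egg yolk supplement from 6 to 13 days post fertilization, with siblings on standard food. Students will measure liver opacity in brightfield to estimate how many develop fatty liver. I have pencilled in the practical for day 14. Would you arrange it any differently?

Try a two-day fast before fixing the date. In larvae given 4% cholesterol over those days, scoring on day 14 leaves roughly a quarter to a third of livers clear, whereas 48 hours unfed makes nearly all dark, with controls staying clear. Egg yolk may not act the same way. Rehearse with one clutch, imaging samples from both diets 24 and 48 hours after their last meal and confirming lipid with Oil Red O. If the longer fast reveals more fatty livers without darkening controls, move the practical to day 15.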